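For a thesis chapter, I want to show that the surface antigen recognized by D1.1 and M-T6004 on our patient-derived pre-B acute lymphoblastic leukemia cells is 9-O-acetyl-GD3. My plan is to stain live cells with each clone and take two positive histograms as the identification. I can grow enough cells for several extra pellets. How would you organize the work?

Agreement between these clones will not identify the molecule, because both detect numerous proteins on blots of pre-B leukemia cells. Expect bands near 100 and 75 kDa. The larger contains nucleolin, some of which carries 9-O-acetyl sialic acid. Resemblance between these sugars and those of the ganglioside probably explains the binding, so proteins may contribute to your histograms. Your claim depends most on a lipid extract.

1. Stain the live cells as planned, with isotype controls, and record the results as reactivity with each clone.

2. Extract lipids from a matched pellet, avoiding alkali because it strips O-acetyl groups. First try mass spectrometry or a thin-layer immuno-overlay beside a 9-O-acetyl-GD3 standard. Your antibodies are appropriate for detecting the ganglioside among separated lipids.

3. Since your chapter concerns which molecule is stained, examine the proteins too. Lyse another pellet, run SDS-PAGE, transfer, and cut replicate strips.

4. Treat the strips with either active or inactive 9-O-acetylesterase. Probe both kinds with each antibody and its isotype control.

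5. Confirm acetyl removal on parallel strips with a 9-O-acetyl sialic acid probe, such as esterase-inactive hemagglutinin-esterase Fc. Otherwise, a surviving band could simply mean that the digestion failed.

6. Compare the strips. Bands lost only with active enzyme are O-acetylated proteins that could add to cell staining. Bands that persist or appear with the isotype control reflect other binding or background. For example, the antibodies might bind denatured protein regardless of acetylation, which would say little about live cells. A blank blot makes a protein contribution less likely.

Neither the extract nor the strips will measure the lipid's share of the surface signal. Label the histograms as D1.1 and M-T6004 reactivity, and state separately that 9-O-acetyl-GD3 is present once you have confirmed it in the extract.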